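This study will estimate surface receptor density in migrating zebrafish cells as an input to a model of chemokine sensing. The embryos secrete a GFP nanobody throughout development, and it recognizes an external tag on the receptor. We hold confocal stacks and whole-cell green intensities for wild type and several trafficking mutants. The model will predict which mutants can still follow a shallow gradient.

We will first establish where wild-type fluorescence resides, summing membrane and punctate signal separately and identifying endosomes with Rab7. Constantly supplied nanobody enters with the receptor and can build a dominant internal pool despite quenching and degradation. Whole-cell intensity could thus assign a dim, uptake-defective mutant too few surface receptors and corrupt its predicted sensitivity. If internal signal is substantial, model inputs will instead come from a surface-selective measurement, such as an endogenous extracellular pHluorin tag. Mutants losing both intensity and puncta will be treated as suspected uptake defects.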